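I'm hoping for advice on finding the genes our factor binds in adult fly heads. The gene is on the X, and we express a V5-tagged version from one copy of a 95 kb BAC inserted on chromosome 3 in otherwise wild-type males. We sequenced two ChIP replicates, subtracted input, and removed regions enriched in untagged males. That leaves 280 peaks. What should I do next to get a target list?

Your tagged males carry two copies of that 95 kb of the X, while your controls carry one. BAC reads align to the X, so background remaining after subtraction can double there and pass as binding in both replicates.

1. Obtain the BAC's complete X coordinates.
2. Count peaks inside it and in 95 kb flanking windows. Chance predicts 280 × 95 kb / mappable genome size, which is well below one.
3. Put all peaks inside it on hold, whatever their scores. This is the essential step.
4. Build a motif from the rest.
5. Recover only independently supported peaks, such as distinct summits with strong motif matches that are rare in random, equally sized windows of the interval. Your factor's own gene gets no exemption.
6. Verify that the held peaks are motif-poor and any pile-up is gone, then assign genes. Report the interval and each decision.

The dosage explanation is likely but untested, and some held sites may be real. If peak density and motif frequency there prove ordinary, you could simply flag them.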